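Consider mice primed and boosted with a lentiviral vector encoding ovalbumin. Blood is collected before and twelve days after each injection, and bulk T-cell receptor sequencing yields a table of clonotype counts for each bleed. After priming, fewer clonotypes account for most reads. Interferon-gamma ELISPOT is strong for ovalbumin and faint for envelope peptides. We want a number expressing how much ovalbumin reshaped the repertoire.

Start with how the counts arise. A clone at frequency p that grows by a factor g ends at pg/Σ(pg). Strong growth of a minority of clones therefore lowers diversity, D = exp(−Σ p ln p), whether the stimulus is ovalbumin, a particle protein or producer-cell residue. ELISPOT cannot apportion this growth, because it counts only cells releasing one cytokine to the stimuli offered.

For each mouse, define L = log10(D_after/D_before). Its mean in vaccinated mice is the change the preparation would cause anyway, plus the extra change from encoding ovalbumin. The first term alone can approach −1, a tenfold fall. One measurement cannot determine two unknowns, which leads to the following procedure.

1. Measure the first term in mice given empty vector matched for production, dose, route and schedule. Sequence both groups around every injection, and downsample equally, since observed D depends on depth.

2. Calculate mean L(vaccine) − mean L(empty), and judge it against variation between mice. Only this excess supports an ovalbumin effect, although zero does not imply failed immunization.

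3. Different distributions can share one D, so sum frequencies in bins divided at 0.01%, 0.1% and 1%. The top bin may distinguish groups that D cannot.

4. Seek V/J biases and shared clonotypes recurring only with vaccine, expecting little overlap even among inbred mice. Stability of clonotypes common to all baselines roughly checks for bystander effects.

5. Association does not establish specificity, so sequence peptide–MHC multimer-sorted cells. Bulk trends may disappear there.

6. Restimulate cells with the whole vector preparation to catch responses that envelope peptides miss. This only supplements step 1.

The evidence is thin and from one platform, so measure your own magnitudes, adding buffer-only mice to isolate handling and time. Without empty-vector sequences, report the narrowing as unresolved between antigen and preparation, and present ELISPOT separately.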